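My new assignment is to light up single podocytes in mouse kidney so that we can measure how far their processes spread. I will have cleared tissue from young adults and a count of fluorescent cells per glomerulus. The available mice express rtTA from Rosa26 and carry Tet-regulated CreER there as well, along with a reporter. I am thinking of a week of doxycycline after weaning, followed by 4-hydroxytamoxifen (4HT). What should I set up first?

I should set up matings, because weanlings alone cannot tell me whether the start date matters. In retinal ganglion cells, this system labels little or nothing when doxycycline begins beyond about embryonic day 5 (E5), even with heavy 4HT dosing. It is not established that kidney behaves that way. If it does, I could spend a whole titration looking at dark glomeruli.

So I will log plugs and compare doxycycline from conception, from E2–E4 and from weaning. Concentration, 4HT dose and injection age will be identical. The retinal recipe, an E2–E4 start with 4HT at E10–E12, gives sparse labeling that varies with dose and sometimes fails, so I cannot simply borrow it for podocytes.

Every schedule also needs animals on doxycycline alone. In retina, exposure from conception lets some cells recombine without 4HT, and I want the injection to control my labeling. If even the injected conception group is dark, I will check doses, delivery, driver and reporter.

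I will use whichever start gives separate podocytes and unlabeled controls, keeping the weaning plan only if it passes.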